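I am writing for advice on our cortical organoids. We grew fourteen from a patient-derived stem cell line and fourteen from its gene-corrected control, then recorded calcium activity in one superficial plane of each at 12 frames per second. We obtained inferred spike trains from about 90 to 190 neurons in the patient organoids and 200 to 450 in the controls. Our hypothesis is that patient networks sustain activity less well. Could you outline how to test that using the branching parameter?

What stands out is that your cell yields split by line, with the patient organoids giving fewer. Each plane samples a fixed fraction of the network, and each frame lumps together 83 ms of firing. Under those joint conditions, multistep regression can lose its protection against subsampling and return lower values for smaller samples. The artefact would look exactly like your hypothesis.

I would have a colleague mask the line labels first. Within each organoid, repeatedly select neurons at random, in sets of 50, 75, 100, 125, 150 and upward. Total their spikes per frame, calculate the regression slope r_k between totals k frames apart, and fit r_k = b·m^k.

If m is independent of set size, keep all cells. Otherwise, adopt a single size on the plateau and compare each organoid's mean across draws. List the organoids too small to qualify, by line. Avoid shrinking everything to 90 for the main result, because small samples are biased by amounts that depend on the true m. This safeguard lacks direct validation, so use 90 and other sizes as sensitivity checks.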